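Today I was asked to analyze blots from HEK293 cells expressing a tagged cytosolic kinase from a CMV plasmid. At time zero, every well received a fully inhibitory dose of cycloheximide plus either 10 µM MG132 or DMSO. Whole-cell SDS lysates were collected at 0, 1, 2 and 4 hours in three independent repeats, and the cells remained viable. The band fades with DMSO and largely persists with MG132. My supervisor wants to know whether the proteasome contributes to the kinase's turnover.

My first question is whether the two arms could differ in how much kinase they make. That matters when cells keep translating during treatment, because long, high-dose MG132 can lower even a CMV-driven transcript. The resulting loss of synthesis can outweigh the protection from degradation and leave a weaker band.

Here, though, every well had cycloheximide from time zero. Neither arm is making new kinase, so a change in mRNA has no route to the band. I am following protein that already existed when the drugs went in, and I do not need transcript measurements to interpret its disappearance.

I will do the ordinary analysis. I will quantify unsaturated bands, correct for loading and divide each value by its time-zero value. Then I will plot the natural logarithm of the remaining fraction against time. If the plot is straight, the negative of its slope is k, and the half-life is ln(2)/k. Where the band barely declines, I will report a half-life longer than four hours. Consistently slower loss with MG132 supports a proteasomal contribution, and the customary repeat with epoxomicin will check inhibitor specificity.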